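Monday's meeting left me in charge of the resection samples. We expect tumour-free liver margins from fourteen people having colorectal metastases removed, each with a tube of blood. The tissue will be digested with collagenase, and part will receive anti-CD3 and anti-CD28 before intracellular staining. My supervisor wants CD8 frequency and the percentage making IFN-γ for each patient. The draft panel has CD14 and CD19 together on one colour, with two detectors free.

One free detector must go to CD14. Liver CD8 T cells can display it, probably after transfer from myeloid cells, and those that do are unusually good at making IFN-γ. The draft would remove them, typically costing somewhat under a tenth of CD8 cells but occasionally approaching half.

First, I will choose a colour with little spillover spread, block Fc receptors and order an Fc-silenced recombinant CD14 antibody.

Second, I will dump CD19, perhaps with CD66b. HLA-DR, CD36, TLR2 and TLR4 cannot replace CD14, since the same T cells carry them. CD56-positive T cells stay in.

Third, my gates will run through lymphocyte scatter, strict singlets, live, CD45-positive, dump-negative, CD3-positive and CD8-positive cells. Scatter and CD3 exclude myeloid cells. The other spare detector can exclude CD4.

Fourth, I will plot CD14 within that population, set the boundary by fluorescence-minus-one, and report total, positive and negative cells. The positive fraction, f, must come from fresh staining, because culture with myeloid cells or bacterial products can inflate it.

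Fifth, I must rule out doublets. Size, CD45 and T-cell receptor staining should match across subsets, and the paired blood should have very few positives. I will try to book imaging cytometry too. Missing CD14 RNA would prove nothing, as borrowed protein needs no transcript.

Sixth, with IFN-γ-positive proportions p among CD14-positive cells and q among the rest, the total response is fp + (1 − f)q. For each patient, a dump would lose fraction f of the cells and understate the response by f(p − q). I will show unstimulated values too, since subtraction hides constitutive production.

Finally, not every lab finds many of these cells, and some transfer during processing remains possible. I will rely on our own f, logging age, dissociation method and any freezing beside it.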